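Time and again, a gate that is supposed to stay open can swing shut. That's the slow gate of the chloride channel mutant Y512A, used for studying the fast gate alone. Its closures get counted as fast ones, dragging down the apparent opening rate. Another mutant, C212S, is cleaner.

I take from this that a mutation's reputation doesn't measure what it leaves behind, and that the leftovers get blamed on something else.

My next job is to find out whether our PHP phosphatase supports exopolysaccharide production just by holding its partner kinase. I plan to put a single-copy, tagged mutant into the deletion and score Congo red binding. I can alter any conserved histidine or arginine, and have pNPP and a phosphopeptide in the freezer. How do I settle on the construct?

I too would be trusting one residue to remove one of two functions. Catalysis is my slow gate: if it persists, I'll attribute the red colonies to binding. Unlike long channel closures, its contribution can't be trimmed out afterwards, so I need the clean mutant first.

Neither freezer substrate will identify it. A motif II histidine mutant can be negative on both and still dephosphorylate the kinase like wild type in an endpoint assay. The motif III arginine is the better bet, though on evidence from just one enzyme. I'll make both alanine substitutions and give each two hours with an equal mass of phosphorylated kinase, at pH 8 with 1 mM manganese, beside wild type. Only one that blots like the no-enzyme lane goes into cells.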